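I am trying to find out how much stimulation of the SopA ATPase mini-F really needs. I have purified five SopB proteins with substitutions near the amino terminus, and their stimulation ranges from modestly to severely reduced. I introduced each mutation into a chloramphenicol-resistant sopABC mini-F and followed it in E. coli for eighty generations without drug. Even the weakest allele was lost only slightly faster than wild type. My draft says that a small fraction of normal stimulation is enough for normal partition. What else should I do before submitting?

Retest every allele with sopAB on a separate low-copy plasmid from sopC. Your present layout (cis) can hide substantial defects, and a constitutive promoter does little to expose them. With separate supply (trans), effects of a few-fold or less can become hundreds-fold or even a thousandfold. The reason is unsettled: protein made nearby may load onto the centromere better, but the trans setup also makes more protein.

1. Build a mini-F test plasmid that retains sopC but lacks sopA, sopB and any killing system.
2. Clone each whole sopAB operon into a compatible vector with a different marker. Start with a pSC101 replicon and lac promoter, in a host lacking Lac repressor, in minimal glycerol medium.
3. Establish the assay window with wild type and empty vector. Adjust expression until wild type gives full stability. Merely matching native protein levels can narrow the window.
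4. Grow with selection only for the supply vector. Calculate L = 1 − (Fₙ/F₀)^(1/n), where F is the fraction carrying the test plasmid and n counts generations. Sample early, because 5% loss halves F in about fourteen generations.
5. Report L(mutant)/L(wild type), with the partition-free rate as the ceiling. Plot loss against wild-type activity divided by mutant activity.
6. Present your native-locus measurements alongside these results.

Before attributing loss to weak stimulation, confirm similar protein levels and copy numbers across alleles, and intact DNA binding, SopA binding and self-association. For an independent check, label the plasmids fluorescently. Fewer, brighter foci at unchanged copy number indicate clustering.

Then revise your claim. The cis data show what natural mini-F tolerates, without proving that partition is unimpaired. The trans data rank the alleles, but they bypass autoregulation and do not estimate natural loss. Neither sets a minimum activity, since deficits in cells may differ from those in vitro. The amplification is documented for few alleles, so judge its size from your own paired measurements.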